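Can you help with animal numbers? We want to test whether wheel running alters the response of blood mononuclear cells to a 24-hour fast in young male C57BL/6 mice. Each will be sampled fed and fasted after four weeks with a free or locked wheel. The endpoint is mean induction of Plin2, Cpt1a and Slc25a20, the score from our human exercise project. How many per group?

Your calculation would assume that a score built in one species measures the same thing in another. When its components respond differently, the score loses its meaning, and replication only estimates the wrong quantity more precisely.

In fasted mice, your PPARα score could sit near zero or turn negative, because Cpt1a and Slc25a20 may not clearly rise and Plin2 can decrease. You might conclude that running changes nothing, having had no induction to alter. Why the species differ is unresolved, and other groups' findings are mixed.

So pilot the endpoint before counting animals. Measure Srebf1, Insig1 and Scd1 in locked-wheel mice, checking that these SREBP-1 pathway genes fall as expected and that ketones rise. Then use the between-mouse standard deviation of fasted minus fed ΔCt to size the groups for the smallest change in repression you care about.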